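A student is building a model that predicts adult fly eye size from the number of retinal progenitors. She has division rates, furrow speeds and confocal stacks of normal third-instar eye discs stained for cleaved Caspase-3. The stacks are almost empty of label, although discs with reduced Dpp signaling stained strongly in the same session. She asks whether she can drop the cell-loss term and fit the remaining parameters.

Consider how an image arises. Ignoring background, the labeled fraction is roughly L = s × A, where A is the fraction of area that is apoptotic and s is the share the antibody detects.

A small L can mean small A or small s. The Dpp control cannot decide between them, because abundant induced death can stain brightly even when s is poor for normal death. Averaging more discs merely estimates the same product more precisely.

She therefore needs a marker that might have a different s. Anti-cleaved Dcp-1 can expose a band of dying progenitors just anterior to the furrow that Caspase-3 misses. Support is limited, and normal discs stay nearly blank in some labs for unexplained reasons, so she must check her own.

She should stain normal siblings with Dcp-1 at 1:200, adding phalloidin to locate the furrow. Because unrelated tissue inflates the denominator, she should outline only the anterior eye field on maximum projections. With settings and threshold fixed:

Index = Dcp-1-positive pixels in that field / all pixels in that field.

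Specific signal should nearly vanish upon combined *reaper*, *hid* and *grim* knockdown. The index measures area, so it cannot supply an hourly loss rate. Even a second blank leaves s unknown, so she should keep the loss term and test a range of values.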